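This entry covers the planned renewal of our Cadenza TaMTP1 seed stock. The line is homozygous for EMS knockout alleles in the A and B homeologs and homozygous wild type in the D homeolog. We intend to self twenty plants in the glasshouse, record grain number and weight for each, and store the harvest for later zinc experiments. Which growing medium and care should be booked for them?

Book ordinary compost and routine wheat care.

The medium becomes a concern when Cadenza has lost all three TaMTP1 homeologs. Zinc toxicity makes those plants male- and female-sterile even in unsupplemented compost, and they need washed roots, equal volumes of sand and perlite, and a nutrient feed with 0.005 µM ZnSO₄ three times weekly to set seed normally under the established regime. This stock, however, has two working D alleles. A single functional allele is enough for fertility in compost, with or without added zinc, so the special regime would only add labor.

1. Check the packet against the stock record before sowing. Single, double and triple mutants have similar names, and the choice of medium depends on the genotype.
2. Sow in the usual compost, with a few spares and a label in every pot. Spares cover poor germination, and labels keep each harvest traceable to its parent.
3. Take a leaf sample from each seedling and run the usual markers for all three homeologs. This is the normal identity check for any stock that will be stored and shared.
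4. Pot on into compost, and water and feed on the standard schedule. These plants tolerate the zinc in compost, so their roots need no washing and their feed needs no changes.
5. Bag the ears before anthesis. Bagging excludes pollen from neighboring lines, so the progeny will keep the parental genotype, including both functional D alleles.
6. Harvest when the ears are fully ripe, and thresh each plant separately. Count and weigh the grain at this point, since pooling would lose the individual records.
7. Dry the grain and store it cool, with the full genotype on the packet. Dry, cool storage preserves viability, and the label tells the next user how to grow it.

Go ahead with all twenty plants on the standard compost bench.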